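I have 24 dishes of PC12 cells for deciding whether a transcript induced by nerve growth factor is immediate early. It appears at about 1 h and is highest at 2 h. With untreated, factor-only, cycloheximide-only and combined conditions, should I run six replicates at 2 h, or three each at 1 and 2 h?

The first option stakes everything on a reading taken after the system has had time to compensate, which shrinks defects. Some yeast mutants regain their chromosome pairing structure when held in meiosis, probably by accumulating the DNA breaks they lacked.

Cycloheximide-treated cardiomyocytes can likewise make up lost induction by 2 h, probably through stress signalling and failed feedback. If PC12 cells do too, six replicates would give me a confident misclassification.

I'll split the dishes, because late resistance cannot prove immediate early status even when the drug alone does little. The 1 h samples should reveal any hidden dependence. Inhibition of 20–80% there means probable second phase, while an immediate early call needs less than 20% at both times.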